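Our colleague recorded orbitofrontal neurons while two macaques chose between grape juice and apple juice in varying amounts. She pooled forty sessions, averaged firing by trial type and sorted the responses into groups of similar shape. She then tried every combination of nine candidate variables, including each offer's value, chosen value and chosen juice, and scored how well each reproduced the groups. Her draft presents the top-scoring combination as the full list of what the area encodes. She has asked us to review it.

Responses like these arise when each neuron follows one variable with its own baseline, gain and noise, so that normalised responses gather around that variable's direction. However, value variables are correlated, which puts their clusters close together. Preferences also shift between sessions, which broadens the chosen value cluster. Real groups probably merge, and a chance-corrected score further penalises extra variables. Her winning combination may thus be correct but incomplete. It could hold only about half the variables, although that estimate is too thinly supported to serve as a correction factor.

We recommend this revision.

1. Pool only sessions with identical trial types and similar relative values, splitting bimodal groups and dropping outliers.
2. Centre the task-related responses and candidates, scale them to unit length and add mirrored responses to allow either sign. Inspect candidate dot products to see which might merge.
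3. Confirm that clusters exist by comparison with category-free simulations.
4. Obtain partitions U by spherical k-means at odd and even cluster counts. For every candidate subset, obtain V by assigning responses to the nearest signed variable by cosine similarity.
5. Compute adjusted mutual information, AMI = (MI − E[MI]) / (max(H(U), H(V)) − E[MI]), where MI is mutual information, E[MI] its chance expectation and H entropy. Average over pools, weighting by size.
6. Inspect and jackknife the whole grid, having decided beforehand whether to exclude two-cluster solutions as products of mirroring. List the best subset at every size and the variables that recur across pools.
7. Establish the count separately by regression, adding variables while each explains at least another 5% of responses. Use AMI to select the subset of that size.

The last step matters most, and her draft should call the peak count conservative. She can gauge the shortfall by simulating known variables with her own correlations, noise and session variability and counting those recovered.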